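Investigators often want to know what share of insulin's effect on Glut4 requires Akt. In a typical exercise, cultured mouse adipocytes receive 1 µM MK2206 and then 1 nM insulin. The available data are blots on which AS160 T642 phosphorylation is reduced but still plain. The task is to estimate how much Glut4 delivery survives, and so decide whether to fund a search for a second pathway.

These blots cannot justify the search, because considerable T642 phosphorylation can persist after insulin-stimulated translocation has ceased. Adding drug until the band vanishes merely risks off-target effects.

Instead, titrate against surface Glut4 and calculate the surviving share as (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). Adopt the lowest dose within a predefined tolerance, such as 5–10%, and verify that drug-resistant Akt2-W80A restores delivery there. A complete, rescuable block means the response requires Akt under these conditions. Published experience is mixed, so establish this locally.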